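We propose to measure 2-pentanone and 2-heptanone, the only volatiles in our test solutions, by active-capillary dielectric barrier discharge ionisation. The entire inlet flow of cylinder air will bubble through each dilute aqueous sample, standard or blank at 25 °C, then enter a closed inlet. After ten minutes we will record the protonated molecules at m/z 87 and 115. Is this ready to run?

Review: Overlapping peaks are the obvious worry, but these two compounds lie 28 mass units apart.

A subtler concern is that reactive detection can manufacture the forms it reports. PCR can give a spliced-size product from wholly unspliced template, probably because of hairpins. In this source, very dry air yields an ion at m/z 29, probably N₂H⁺, whose proton transfer shatters small ketones even without collision energy.

That chemistry requires gas with almost no water. Yours leaves the cylinder dry, but all of it passes through water before reaching the discharge, even during blanks. Protonated water and its clusters will therefore ionise the ketones gently. Run the plan as written, calibrating 87 and 115 against your aqueous standards.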